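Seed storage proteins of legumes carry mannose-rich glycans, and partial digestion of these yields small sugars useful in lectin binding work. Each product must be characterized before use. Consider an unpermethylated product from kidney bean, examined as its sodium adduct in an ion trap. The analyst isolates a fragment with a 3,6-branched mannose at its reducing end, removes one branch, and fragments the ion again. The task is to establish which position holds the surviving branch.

Compare the losses of 60, 90 and 120 Da, allowing for the ion's history. A 1→6-linked reducing hexose ordinarily yields about 5:3.5:1, but yields about 4:6:1 immediately after losing its 3-branch. A leading 90 Da loss alone therefore establishes neither a 1→3 linkage nor a mixture. For 1→3, it must exceed each other loss at least fivefold.

Where possible, reverse the cleavages, exposing the reducing mannose last. A 1→6 linkage should revert to 5:3.5:1. Because support for these values is limited, verify them locally with a related, known sugar.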